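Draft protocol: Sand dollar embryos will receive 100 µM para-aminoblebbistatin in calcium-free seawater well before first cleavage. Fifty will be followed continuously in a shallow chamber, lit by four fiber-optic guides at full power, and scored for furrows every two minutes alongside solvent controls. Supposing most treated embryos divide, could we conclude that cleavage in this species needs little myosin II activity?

Comments: That inference assumes the treatment survives the method of scoring. Prolonged, intense illumination can change a dissolved compound or heat a specimen, and a process that resumes when inhibition fades looks much like one that was never sensitive. Here continuous viewing could restore myosin activity, leading you to call the motor dispensable while it drives the very furrows you count.

In purple sea urchin embryos, 5–7 minutes of comparable light can reverse this block without washout, despite the drug's reputation for photostability. Inactivation is the likely explanation, although heating hasn't been excluded. For sand dollars this remains a suspicion, so amend the protocol to test it.

1. Split the treated embryos, keeping one portion under foil and lighting the other as drafted.
2. Monitor both temperatures and keep them matched.
3. Time cleavage in the solvent controls, away from the covered portion.
4. After controls divide, briefly inspect 200–300 µL of each portion in dim transmitted light. Score furrows and completed divisions separately, then discard the samples.
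5. If only illuminated embryos divide, attribute that to the lighting, and judge the need for myosin from cultures kept dark.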